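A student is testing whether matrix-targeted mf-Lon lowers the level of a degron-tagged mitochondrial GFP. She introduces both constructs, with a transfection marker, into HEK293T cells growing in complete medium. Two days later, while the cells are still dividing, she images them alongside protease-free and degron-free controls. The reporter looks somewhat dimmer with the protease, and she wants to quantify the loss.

Compare GFP intensity in transfected cells with the matched controls, using the images already collected.

**1. How should she calculate the loss?**

She should select cells by the transfection marker, subtract background and average their mitochondrial GFP at identical imaging settings. Percentage loss is 100 × (1 − signal with protease / signal without protease). She should repeat this across independent transfections and check that GFP lacking the degron shows no similar drop.

**2. When would well-fed, dividing cells give a false negative, and does that apply here?**

This happens in ade2 yeast, where mf-Lon degrades tagged proteins detectably only after adenine runs low and growth slows. Those cultures need adenine exhaustion or a shift to low adenine. HEK293T cells are human, and degradation in transfected human cells occurs without adenine withdrawal. Her usual medium and harvest are appropriate.

**3. Does the remaining fluorescence mean that the experiment failed?**

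No. Partial loss, roughly a third to a little over half, is expected in human cells. She can report a reproducible decrease that requires both protease and degron as targeted depletion.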